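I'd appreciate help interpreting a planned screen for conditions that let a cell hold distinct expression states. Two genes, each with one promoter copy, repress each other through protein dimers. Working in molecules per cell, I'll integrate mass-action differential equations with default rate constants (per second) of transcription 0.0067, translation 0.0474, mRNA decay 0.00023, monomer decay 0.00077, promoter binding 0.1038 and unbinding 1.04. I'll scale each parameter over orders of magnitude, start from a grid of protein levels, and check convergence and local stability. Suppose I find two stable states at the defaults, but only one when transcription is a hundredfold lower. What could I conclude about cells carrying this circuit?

The copy numbers are what stand out. At the defaults, an unrepressed gene averages about 29 mRNAs and makes protein in the thousands. With transcription a hundredfold lower, it averages only 0.3 mRNA, yet each transcript still yields roughly 200 proteins over a lifetime of about 70 minutes.

That matters because your equations replace rare, large bursts with a steady trickle. At the low rate, an active promoter fires roughly once every four hours, and one burst could supply enough dimer to repress the other gene, given a dissociation constant of about ten molecules. Cells could therefore alternate between one gene dominating, the other dominating and both being nearly off, despite the single deterministic fixed point.

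You can conclude that the deterministic model loses bistability, but not that cells would adopt one expression state. Two persistent states are plausible at the defaults, although local stability does not give their lifetimes. Run Gillespie simulations at both settings, including explicit promoter binding, and compare the protein distributions and switching times with the cell cycle.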